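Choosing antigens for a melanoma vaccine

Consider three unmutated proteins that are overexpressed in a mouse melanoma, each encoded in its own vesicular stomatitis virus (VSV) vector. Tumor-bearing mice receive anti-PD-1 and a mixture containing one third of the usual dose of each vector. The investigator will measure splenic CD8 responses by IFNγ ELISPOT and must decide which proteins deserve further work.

Base the decision on spleens taken about 30 days after the last dose. Antiviral responses peak around days 7-10, but self-antigen responses can keep growing for weeks. At one third of the dose, an immunogenic protein may be undetectable on day 10 yet positive on day 30. Keep candidates that exceed irrelevant-antigen vector controls matched for harvest day, total dose and anti-PD-1. Retest negatives singly at full dose before discarding them. Evidence for this delay is narrow, so include a day 10 cohort to learn your model's kinetics.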